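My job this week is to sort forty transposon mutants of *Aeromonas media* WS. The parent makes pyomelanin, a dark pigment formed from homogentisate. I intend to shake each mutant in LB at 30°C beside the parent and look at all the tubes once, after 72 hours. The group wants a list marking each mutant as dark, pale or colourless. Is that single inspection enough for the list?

I should think about when a late look causes trouble. In WS grown this way, free homogentisate is highest after about a day and cannot be detected after two, while the broth goes on darkening into day three. Someone searching a 72-hour culture for that precursor would miss it and could wrongly reject pyomelanin.

My list, though, records only colour. Nothing on it requires catching homogentisate, and the pigment is there to be seen at the end. Looking at 24 hours would actually make the sorting harder, because the parent is only beginning to colour then and would be difficult to tell from a pale mutant.

I will inoculate all the tubes alike, include the parent and a tube of sterile LB, and shake them for three days. Then I will line them up against white card. Those matching the parent are dark, those matching the sterile broth in hue are colourless, and those in between are pale. I am keeping the single inspection at 72 hours.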